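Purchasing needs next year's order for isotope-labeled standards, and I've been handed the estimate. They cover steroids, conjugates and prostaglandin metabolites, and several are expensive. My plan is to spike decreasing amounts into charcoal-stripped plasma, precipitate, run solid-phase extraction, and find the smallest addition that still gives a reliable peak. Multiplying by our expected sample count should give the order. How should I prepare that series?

Any spike I lose in preparation inflates the order. In stripped plasma extracted this way, adding the customary phosphoric acid costs recovery, whereas briefly digesting with proteinase K recovers more than direct precipitation does.

So I'll use no acid. Every 250 µL gets 5 µL of 20 mg/mL proteinase K, 5 µL of 0.25 M calcium chloride and a quarter of an hour shaking at 37 °C. Then I'll precipitate with zinc sulfate and methanol, dilute the supernatant to about 25% methanol for HLB, and calculate the order from those extracts.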